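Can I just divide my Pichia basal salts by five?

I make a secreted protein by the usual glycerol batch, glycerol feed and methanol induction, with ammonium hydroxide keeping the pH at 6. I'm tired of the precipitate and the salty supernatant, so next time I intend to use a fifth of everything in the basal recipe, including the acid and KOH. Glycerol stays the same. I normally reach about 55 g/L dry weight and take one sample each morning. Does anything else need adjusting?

Put about 5 g/L ammonium chloride in the medium before you adjust the pH and inoculate, and keep using ammonia as your base.

Your starting nitrogen comes from neutralizing the phosphoric acid. In mM, ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts. Dividing by five takes you from around 350 mM to 70 mM, which is only 12 g/L of dry cells' worth, and pH control doesn't guarantee a refill. The supplement adds roughly 100 mM.

Without it, proteolysis can start suddenly and wipe out the product between two morning samples. Nothing you add afterward will bring it back.

On the first run, measure ammonium and keep supernatant every few hours from the glycerol feed on. Top up early if ammonium is heading toward zero, and pick the harvest time from the intact band on reducing gels. Expect about 12 mS/cm more starting conductivity, so dilute or diafilter before any ion exchange.

The evidence covers only a few related proteins and the starvation mechanism is unproven, so let those samples confirm your dose.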